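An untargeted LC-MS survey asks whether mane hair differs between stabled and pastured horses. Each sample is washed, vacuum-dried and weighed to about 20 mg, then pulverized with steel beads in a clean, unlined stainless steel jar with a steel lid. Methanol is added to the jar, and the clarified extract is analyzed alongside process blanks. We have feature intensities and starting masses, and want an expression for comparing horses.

Model intensity as I = k × s × c × m + b, where k is response, s is the fraction surviving ion suppression, c is concentration, m is extracted mass and b is background.

When steel beads scratch plastic tubes, solvent extracts contaminants that raise b and can lower s. Blanks reveal only b, so that case requires moving the dry powder to a clean tube and weighing it.

These jars are steel, so that source is absent. Extracting in place retains all the powder, making m the starting mass. Filter against the blanks and compare I/m as usual.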